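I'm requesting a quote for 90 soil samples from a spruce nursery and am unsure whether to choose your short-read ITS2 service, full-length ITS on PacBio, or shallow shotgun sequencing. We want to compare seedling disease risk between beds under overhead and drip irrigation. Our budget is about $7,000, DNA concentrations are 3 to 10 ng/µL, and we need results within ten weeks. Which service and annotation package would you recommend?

I'd choose short-read ITS2 with taxonomic and guild annotation, and add an oomycete assay. Pythium, Globisporangium and Phytophthora are major causes of damping-off and root rot in spruce, respond strongly to irrigation, and are largely missed by standard fungal primers.

Your budget allows about $78 per sample, which is often enough for two amplicon libraries from existing DNA, subject to the final quote. Request fungal ITS2 plus oomycete ITS1 or rps10, with 2 × 250 or 2 × 300 reads and 30,000 to 50,000 read pairs per sample per marker. Your concentrations are sufficient, and about 25 µL each should cover both. Include extraction blanks, PCR negatives and a mock community, and get delivery within eight weeks agreed in writing to leave time for reruns.

For annotation, ask for sequence variants classified against UNITE, FungalTraits guilds, and a separate curated oomycete database. Have the pathogen calls checked against known conifer pathogens, particularly Fusarium, Rhizoctonia and the Cylindrocarpon group, because automatic labels include many harmless strains. Keep the ectomycorrhizal results, and request the raw reads and count tables.

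PacBio is better if fungal species identification is your priority, although it usually costs more and still can't separate many Fusarium species. I'd skip shallow shotgun because too few soil reads come from these pathogens. If two markers exceed the budget, pool cores within beds or replace the oomycete library with targeted qPCR. Try to reserve about $1,000 for qPCR of the leading suspects, since read percentages don't measure the amount of inoculum.

Beds are your replicates, so cover as many independently irrigated beds as possible, matched for seedling age and distance from emitters. Record soil moisture, mortality and root rot to connect the DNA results to disease. Check the shoots too, as overhead watering favours Botrytis and Sirococcus blights that soil sampling can easily miss.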